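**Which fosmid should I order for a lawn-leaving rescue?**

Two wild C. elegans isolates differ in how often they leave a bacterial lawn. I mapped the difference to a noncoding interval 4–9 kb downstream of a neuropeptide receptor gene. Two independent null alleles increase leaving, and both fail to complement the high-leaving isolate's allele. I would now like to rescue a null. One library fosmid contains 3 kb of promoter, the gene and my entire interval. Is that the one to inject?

**Best answer**

Use it as a comparison, but make your main injection two or more overlapping fosmids that together reach about 25–40 kb beyond each end of the gene. They can recombine within the array.

Your mapping shows only where the isolates differ. Essential elements that they share are invisible to it and may lie far away in either direction, so a clone covering the entire interval can still fail. Keep the upstream flank long, and if the interval sits inside a neighboring gene, include that gene whole.

Inject each fosmid at about 10 ng/µL with a fluorescent marker. Alongside, inject each fosmid singly, a compact genomic construct and the marker alone, which can itself alter behavior. Assay at least three independent lines per mixture, at least three times each.

If only the combination rescues, trim each end and test a version with the receptor disrupted. If nothing does, go wider or add complex genomic carrier DNA before doubting the gene. These distances sufficed at one locus and are not known minima, so let trimming tell you what yours needs.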